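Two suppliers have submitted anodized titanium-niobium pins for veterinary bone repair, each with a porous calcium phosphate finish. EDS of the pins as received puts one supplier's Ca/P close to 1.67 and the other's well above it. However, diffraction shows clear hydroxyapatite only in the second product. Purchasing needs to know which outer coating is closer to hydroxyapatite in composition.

Remeasure both products in polished cross-section. Rough coatings viewed face-on can read up to about 0.5 higher, and unequal shifts can reverse a ranking. Sectioning removes the relief and separates the layers.

Take at least three EDS line scans per product at 12 kV. Within each, average the outermost 2 µm, leaving out resin and voids and narrowing the window to avoid the inner oxide. Divide mean calcium by mean phosphorus in atomic percent. Validation is limited, so recheck against diffraction. Retain the original readings, as polishing can leach calcium salts.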